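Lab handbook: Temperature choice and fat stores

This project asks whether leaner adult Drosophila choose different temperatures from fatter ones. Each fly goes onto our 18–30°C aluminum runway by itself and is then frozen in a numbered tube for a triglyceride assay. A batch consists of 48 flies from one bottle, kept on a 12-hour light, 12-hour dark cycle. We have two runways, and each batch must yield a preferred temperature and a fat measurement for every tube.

Give each fly three minutes on the runway, then record the temperature once where it sits.

1. Equilibrate both gradients for about ten minutes, so that the first flies meet the same conditions as the last.
2. Book the same two mid-afternoon hours for every batch. Preference climbs through the light period, so all-day testing would mix the hour into the relationship with fat.
3. Load one fly, leave it undisturbed and read at three minutes. A lone fly has settled by then, and waiting 10–20 minutes or tracking it gives much the same answer. The familiar half-hour wait belongs to group assays.
4. Collect the fly and recheck the gradient, which can drift. With two minutes of handling, each runway takes 120 ÷ (3 + 2) = 24 flies, so the batch fits. Twenty-minute trials would take nearly nine hours.
5. Before the first batch, compare 3, 10 and 20 minutes with about a dozen flies each, because the evidence for this timing is limited. Extend the wait only if the drift matters beside the effect you expect.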